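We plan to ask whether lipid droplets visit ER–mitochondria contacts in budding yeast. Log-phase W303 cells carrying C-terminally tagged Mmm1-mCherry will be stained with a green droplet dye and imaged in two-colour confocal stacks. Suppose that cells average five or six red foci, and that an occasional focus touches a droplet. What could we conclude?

The interpretation rests on a single visible sign, and a sign that usually accompanies one structure may also belong to others. Pink colour normally indicates an infected root nodule, yet chickpeas given cytokinin can grow pink swellings with no rhizobia inside.

Tagged Mmm1 has its own impostors. In around a quarter of cells, it forms foci apart from mitochondria and other ERMES subunits, for unknown reasons. These may barely shift the mean, yet could account for every rare droplet encounter, creating apparent three-organelle junctions. We could conclude only that some Mmm1 foci adjoin droplets.

To claim contacts, repeat with Mdm12 or Mdm34 tagged C-terminally at its own locus, and put a mitochondrial matrix marker in a third channel. Section optically every 0.2–0.3 µm, and accept a junction only where individual slices show the focus beside both droplet and mitochondrion.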